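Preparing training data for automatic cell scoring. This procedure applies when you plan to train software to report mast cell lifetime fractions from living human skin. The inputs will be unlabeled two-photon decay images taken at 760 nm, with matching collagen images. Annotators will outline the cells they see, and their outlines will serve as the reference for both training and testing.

1. Have annotators inspect faint objects in collagen gaps. Short-lifetime presumed mast cells outshine long-lifetime ones about 2.5-fold in skin, opposite to unsensitized cultures. Omissions shared by training and test sets won't show in accuracy scores.
2. Assign groups from biexponential fits, starting with amplitude-weighted means below 800 ps and above 1,000 ps. Check your distribution, because these boundaries are provisional.
3. Before bulk annotation, plot each group's binned counts at matched depth and power. This matters most, since counts reaching the selection threshold or background suggest possible omissions. It also tests your setup, as the reversal is known for type II–III forearms and isn't established across instruments.
4. If the margin is poor, hold power at a safe level and try more binning, a lower threshold or longer exposure, which needs its own safety review. Treat these as experiments, because they may not recover real cells.
5. Review new candidates' size, shape, granularity and lifetime, or the software could learn to count elastin, macrophages or dendritic cells.
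6. Keep settings that leave the faintest cells well clear. Otherwise, train on adjusted, reviewed data and flag fractions that change as setting-dependent.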